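How much does an empty lane tell you? The enzyme UltraID marks neighbouring proteins with biotin. A brief, small dose works in cell lines, yet can leave no detectable mark in primary human T cells, possibly because their own enzymes compete for it. Given more biotin and time, those cells label too. A test tuned to an easy case can make a difference of degree look absolute.

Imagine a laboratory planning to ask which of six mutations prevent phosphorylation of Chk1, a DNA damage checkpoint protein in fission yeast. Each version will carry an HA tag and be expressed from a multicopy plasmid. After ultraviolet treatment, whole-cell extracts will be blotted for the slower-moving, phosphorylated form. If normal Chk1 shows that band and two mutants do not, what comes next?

The normal protein, like the cell line, vouches for the test only where the response is generous. The mutants may be the T cells of this story. With many gene copies, a smaller share of Chk1 shifts to begin with, and a mutation can shrink it out of sight. Reduced phosphorylation would be reported as abolished.

The remedies differ, since the T cells need more stimulus and this experiment needs keener detection. A missing shift cannot establish a negative. Use an anti-tag antibody to collect Chk1 from about 10 mg of extract protein, from both irradiated and untreated cells. Probe one portion for phosphorylated serine 345 and another for the tag. Any reproducible induced band counts, however faint. Report none detectable only if recovery matches that of normal Chk1, normal Chk1 responds, and empty-vector and nonphosphorylatable S345A controls stay blank.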